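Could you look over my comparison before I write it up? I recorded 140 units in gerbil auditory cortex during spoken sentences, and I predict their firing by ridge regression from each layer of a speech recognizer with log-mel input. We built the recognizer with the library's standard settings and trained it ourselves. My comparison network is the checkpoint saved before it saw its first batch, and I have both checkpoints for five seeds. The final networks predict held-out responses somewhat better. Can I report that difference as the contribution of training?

Yes, you can. Such a gap can be inflated when the control is made by shuffling trained weights, which can destroy stimulus information that a fresh network would pass on. Your checkpoints were saved before the first batch, so they already are the architecture at its default initialization.

Go ahead with the subtraction. Use the same preprocessing, lags and held-out sentences for both checkpoints, and report final minus initial for each layer, with the spread across seeds. Show the usual log-mel regression alongside, which the early untrained layers should roughly match.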